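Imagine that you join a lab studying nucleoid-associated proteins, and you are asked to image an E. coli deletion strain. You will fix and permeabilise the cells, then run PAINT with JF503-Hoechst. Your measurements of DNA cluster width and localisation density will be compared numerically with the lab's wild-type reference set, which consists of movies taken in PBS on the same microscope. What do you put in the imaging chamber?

For a fresh project, I would tell you to use Tris with cysteamine, because this probe is brighter there in fixed bacteria and localisation uncertainty falls by about a third. But look at your controls, which are already recorded in PBS. Change the buffer for the mutant alone, and its clusters could look narrower simply because you locate molecules better. You might detect more spots as well. You could not separate those changes from the effect of the deletion. So use PBS, and match the reference preparation, acquisition settings and analysis.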